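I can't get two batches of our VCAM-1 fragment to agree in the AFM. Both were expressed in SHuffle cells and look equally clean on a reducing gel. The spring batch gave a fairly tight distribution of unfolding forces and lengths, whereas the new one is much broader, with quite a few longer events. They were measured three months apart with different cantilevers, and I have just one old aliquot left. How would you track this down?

I'd suspect incomplete disulfide formation in the new batch. VCAM-1's disulfides shield part of each domain from extension, so missing bonds give longer events. Oxidation in SHuffle varies between preps, and a reducing gel hides that. Cantilever calibration would mainly rescale the forces.

Start with the new batch. Label a few micrograms with 2 mM PEG-maleimide in SDS at pH 7 for 30 minutes, then run a nonreducing gel beside an NEM-blocked sample and a reduced, desalted, labelled control. PEG shifts indicate free cysteines, while oligomers in the NEM lane indicate intermolecular disulfides, my second suspect. Once the assay works, use a little old material and split the rest for pulling and freezing.

Meanwhile, compare your existing contour length increments with those expected for oxidized and reduced domains. Then pull both batches on one day with one cantilever. If they now agree, blame the tip or multiple tethers, and lower the surface coverage.

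If oxidation is the problem, incubate overnight at about 0.1 mg/mL in 1 mM each of reduced and oxidized glutathione at pH 8, then gel filter. This also reshuffles mispaired bonds, though buried cysteines may need 1 to 2 M guanidine. Air or peroxide alone does little for buried pairs, so if they stay reduced, try 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight without EDTA or glutathione, at 4 °C or, if needed, room temperature. It may damage VCAM-1, so test an aliquot, gel filter and check intact mass. Any attachment cysteines will need 20 mM TCEP for 30 to 60 minutes on ice before that column, but this also opens exposed native disulfides. Failing that, re-express at 16 to 20 °C or secrete it from mammalian cells.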